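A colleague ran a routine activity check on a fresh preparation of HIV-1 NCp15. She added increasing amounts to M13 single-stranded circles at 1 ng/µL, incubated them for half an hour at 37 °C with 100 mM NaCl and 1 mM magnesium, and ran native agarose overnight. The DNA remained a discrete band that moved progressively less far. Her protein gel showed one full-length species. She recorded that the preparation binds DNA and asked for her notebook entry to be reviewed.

Accept the entry, because progressive retardation is the right evidence of binding for this protein. The reading would need more care with mature NCp7. On dilute circles in magnesium, near-saturating NCp7 compacts each molecule so strongly that the complex travels faster than free DNA, and someone looking only above the control band can overlook it.

Her DNA and buffer would allow that behaviour, but she used NCp15. This precursor coats the strand without strongly compacting it, so the extra mass and reduced negative charge slow the DNA in the familiar way. The protein gel gives no sign of cleavage to shorter forms, and the discrete DNA bands give no reason to attribute the shift to aggregates.

She can finish the analysis as usual by measuring each band's migration relative to the protein-free lane and plotting that against protein concentration. The entry should state the protein form, DNA concentration and buffer so that later preparations can be compared under matching conditions. No additional experiment is needed to support her conclusion.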